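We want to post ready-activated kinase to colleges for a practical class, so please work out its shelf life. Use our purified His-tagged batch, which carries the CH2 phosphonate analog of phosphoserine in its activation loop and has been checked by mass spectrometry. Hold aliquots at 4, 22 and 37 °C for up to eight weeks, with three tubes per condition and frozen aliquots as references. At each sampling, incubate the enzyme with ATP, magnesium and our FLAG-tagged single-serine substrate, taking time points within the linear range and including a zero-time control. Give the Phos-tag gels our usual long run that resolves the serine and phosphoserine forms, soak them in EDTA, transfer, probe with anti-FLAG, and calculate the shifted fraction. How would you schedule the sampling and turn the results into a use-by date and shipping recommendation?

Loss of the activating phosphate would normally be my first worry, but the CH2 phosphonate has no ester bond for water or a stray phosphatase to cleave. Any decline is more likely to reflect unfolding, oxidation or proteolysis, all of which an activity assay can register. Nor does it matter how the analog behaves on Phos-tag, since I am following the FLAG substrate, which acquires ordinary phosphate from ATP. Its single serine gives a simple shift that our run already resolves.

The two substrate forms might transfer unequally, but the EDTA soak should limit that, and at low conversion a consistent bias largely cancels against references on the same blot. Those references do raise one question. If only they undergo freezing and thawing, any resulting damage would flatter the stored enzyme. I doubt the effect is large, and I can remove it through the schedule by starting every tube frozen and thawing each just once. Staggering the starts also lets all the samples share the same assay reagents.

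I will therefore keep the assay as it stands and move three tubes from the freezer to each temperature at 56, 28, 14, 7 and 3 days before a common finish. That makes 45 tubes, assayed in batches with freshly thawed references on each blot. I will express each slope of shifted fraction against time as a percentage of the reference, then fit the decline at each temperature separately, since unfolding at 37 °C may predict little about refrigeration. Taking 80% activity as adequate for a class, the use-by date is where the lower 95% confidence bound at 4 °C crosses that level, capped at eight weeks from thawing and shortened to allow for transit losses. If activity barely changes over a week at 22 °C and three days at 37 °C, I will recommend ordinary post with refrigeration on arrival, and otherwise overnight delivery with cold packs.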